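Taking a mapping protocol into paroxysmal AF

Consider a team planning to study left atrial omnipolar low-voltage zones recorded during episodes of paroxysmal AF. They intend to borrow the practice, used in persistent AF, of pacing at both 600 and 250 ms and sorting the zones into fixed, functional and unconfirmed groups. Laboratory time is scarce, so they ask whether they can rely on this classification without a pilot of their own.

No, because the behaviour behind it has not been established in paroxysmal AF. In persistent AF, some nine in ten zones lost at 600 ms are recovered at 250 ms. That justifies checking before calling any zone artefact in this new population.

The pilot needs only a few patients. Once sinus rhythm is restored, and before ablation, obtain bipolar maps at both cycle lengths with a common catheter, settings and pacing site. Retain beats with 1:1 capture, and count voltages below 0.5 mV as low. Identify AF zones that look normal at 600 ms, and choose control sites that have similar voltage at that rate but were normal in AF. Then compare the two groups at 250 ms.

If zones and controls fall together, suspect a general effect of rate and reconsider the cut-off. If the zones remain normal, leave them unconfirmed and examine contact, registration and a second pacing direction. If chiefly the zones become low, adopt the scheme: report zones low at 600 ms as fixed, those low only at 250 ms as functional rather than fibrotic, and those normal at both as unconfirmed.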